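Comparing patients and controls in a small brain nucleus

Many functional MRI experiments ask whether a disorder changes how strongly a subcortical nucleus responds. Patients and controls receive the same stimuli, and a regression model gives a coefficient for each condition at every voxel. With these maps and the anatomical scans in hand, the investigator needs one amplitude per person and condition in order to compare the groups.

It is tempting to trace the nucleus, average its peak voxels and trust any bias to cancel. However, the outline determines which few voxels can be chosen, and changing it can move patients more than controls. An apparent group effect may then disappear.

1. Declare a primary analysis, and make both a template mask and individual masks drawn blind to group.
2. Cross these with three selections: the top 10% by each condition's t-statistic, the top 10% by one omnibus F-test, and all voxels. Use the fixed F-selected set for condition comparisons and connectivity.
3. Compute percent signal change as 100 × mean coefficient / mean baseline in the same voxels.
4. Report group means and their difference with its confidence interval for all combinations, holding participants and model constant.
5. Compare individual-minus-template amplitudes between groups. Lost significance alone does not demonstrate an interaction.
6. Investigate disagreement through mask volumes, registration, temporal signal-to-noise and voxel locations.

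The outline seems the most influential choice, although evidence is sparse and does not favor either kind. A firm conclusion requires similar direction and size across outlines. Otherwise it is method-dependent, or provisional if only one was tried.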